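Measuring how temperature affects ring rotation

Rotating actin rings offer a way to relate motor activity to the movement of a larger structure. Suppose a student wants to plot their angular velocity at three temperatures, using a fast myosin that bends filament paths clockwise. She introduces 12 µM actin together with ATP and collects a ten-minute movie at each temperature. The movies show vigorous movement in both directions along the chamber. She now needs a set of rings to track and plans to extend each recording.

Filaments in a dense gliding assay first stream along the direction of perfusion, and rings form only when they curve out of those streams. Although collisions are needed, heavy loading appears to stabilise streaming well before the surface is full. At several times the ideal density, rings may take half an hour or more and be absent from many fields. Longer movies are therefore an unreliable source of rotation data, and the preparation itself should change.

First, observe isolated filaments and increase the motor coating until their curvature reaches a plateau. For a curvature of κ degrees/µm, 115/κ gives a rough lower estimate of ring diameter in micrometres, which helps in choosing the field of view.

Second, and most importantly, set the density near 15 filaments/µm², where actin is just beginning to move collectively. About 2.4 µM unlabelled filamentous actin with a trace of labelled filaments is a reasonable first loading. Verify it using density = N/(A × f), where N is the labelled count, A is the area and f is the labelled fraction.

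Third, separate loading from activation. Allow binding without ATP, flush out free filaments, and add ATP last. Omit methylcellulose initially. Gentle perfusion might help, but this has not been tested.

Fourth, image the first 15–20 minutes with as little light as practical. Select rings after minute ten, when the short-lived ones have gone. They should remain in place and turn clockwise. Lasting streams call for less actin and a check of the wash, whereas independent circles call for more actin.

Finally, track filaments around each ring's centre and take the slope of angle against time. Analyse backward runners separately, as they may make up a tenth of the ring.

These settings rest on limited evidence, largely from a single myosin. The student should confirm the density and waiting time at each temperature, particularly where cooling slows the motor.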